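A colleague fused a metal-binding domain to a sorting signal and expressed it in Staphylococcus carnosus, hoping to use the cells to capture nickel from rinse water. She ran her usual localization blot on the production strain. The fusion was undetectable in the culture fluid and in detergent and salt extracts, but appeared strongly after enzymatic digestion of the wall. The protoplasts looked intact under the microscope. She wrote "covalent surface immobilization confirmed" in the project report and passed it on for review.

The blot shows that the fusion is firmly held, but the report claims more than that. Detergent and salt leave some non-covalent interactions undisturbed, and dissolving the wall releases bound or entangled proteins as well as linked ones. The whole pattern can arise without any sortase. The intact protoplasts make lysis an unlikely source of the band, yet reveal nothing about the bond. Evidence on how often proteins mimic anchoring is thin, so this construct needs its own control.

The main addition should be the same fusion with a disabled sorting motif. Expressing the original in a host with no sortases would also serve, provided every sortase gene is accounted for. Cells without the fusion should be included to establish antibody specificity.

She should collect the culture fluid from each strain and prepare four separate portions of cells. One receives only buffer. The second receives 0.5% SDS for 90 minutes at 25 °C, and the third receives 1 M LiCl for one hour at 42 °C, as each can remove proteins that the other leaves. The fourth is digested in 0.5 M sucrose with protease inhibitors. Mutanolysin serves for many Gram-positive bacteria, while lysostaphin is the customary enzyme for staphylococci. Every lane should represent the same product of optical density and culture volume, and a known non-covalent wall protein should confirm that the washes work.

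She should then compare the strains across all fractions. Movement into the fluid or washes in the mutant would justify "motif-dependent anchoring," even if a heavy digest band remained. Matching patterns would leave the matter open. She would then need to test retention on purified walls boiled in SDS, or find the peptidoglycan-linked peptide by mass spectrometry, with only the latter demonstrating the bond directly.

For now, the report should say that the fusion is tightly wall-associated, consistent with sortase-mediated anchoring, and that strong non-covalent binding has not been excluded.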